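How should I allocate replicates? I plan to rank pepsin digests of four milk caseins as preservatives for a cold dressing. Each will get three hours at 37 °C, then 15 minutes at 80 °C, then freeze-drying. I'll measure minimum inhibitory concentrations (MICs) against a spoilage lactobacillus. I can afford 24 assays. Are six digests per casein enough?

Before counting replicates, notice that they all share one temperature treatment. Such steps can remove a sensitive activity and leave the material looking unchanged, and repetition just reproduces the loss. Certain virophages, small viruses that rely on giant ones, reportedly lose infectivity on freezing, so extra frozen tubes would be no insurance.

Your equivalent is the 80 °C hold. If it harms some digests, their MICs will be too high, and you may be ranking heat resistance. I only suspect this for caseins. But lactoferrin digests can be about twenty times weaker when pepsin is stopped by heat instead of pH, regardless of their heat-stable peptide lactoferricin.

Spend the 24 assays on three independent digests per casein, each divided in two. Heat one portion, and slowly bring the other to a stable pH 8.0 with 1 M NaOH. Match their final pH and salt. Treat a twofold MIC difference as noise, and a consistent fourfold or greater rise with heating as probable damage. For a cold dressing, rank the unheated portions.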